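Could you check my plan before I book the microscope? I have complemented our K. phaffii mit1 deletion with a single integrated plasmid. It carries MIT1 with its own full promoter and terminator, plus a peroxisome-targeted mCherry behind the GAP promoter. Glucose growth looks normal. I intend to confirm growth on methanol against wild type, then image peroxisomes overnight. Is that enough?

One copy and a growth check is the usual plan, and that copy tends to fall short when GAP drives the cell's only MIT1. GAP cannot reproduce the native surge on methanol, so target expression and growth lag. In your plasmid, however, GAP drives only mCherry. MIT1 retains its own promoter and should be induced normally, so you have no reason to build a copy-number series. Go ahead and grow the complemented strain, wild type and deletion side by side on methanol. If the first two match, start imaging.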